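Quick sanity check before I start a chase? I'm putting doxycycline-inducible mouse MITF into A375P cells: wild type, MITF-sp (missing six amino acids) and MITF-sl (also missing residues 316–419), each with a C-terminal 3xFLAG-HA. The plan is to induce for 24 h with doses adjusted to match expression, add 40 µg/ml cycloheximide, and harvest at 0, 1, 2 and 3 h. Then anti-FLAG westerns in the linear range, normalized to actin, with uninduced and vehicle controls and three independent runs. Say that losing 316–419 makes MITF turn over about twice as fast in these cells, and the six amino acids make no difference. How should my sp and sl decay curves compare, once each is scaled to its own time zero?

Scaling each curve to its own time zero removes differences in starting amount, and cycloheximide stops new synthesis however much doxycycline you used. What remains is mainly each protein's decay rate, provided the signal stays in your linear range.

One thing to consider is the tag, which follows residue 315 in sl but the native tail in sp. It could cover a degradation signal at the new C terminus or behave differently in that setting. To erase or create a twofold difference, though, it would have to affect one construct much more than the other. All three carry the same tag and end in the same residues, and nothing here points to such a selective effect. It would be worth an N-terminally tagged follow-up if you later make claims about the new terminus itself, but I wouldn't change this chase for it.

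The other question is whether three hours is long enough. If sp had a half-life of ten hours or more, both curves would be shallow and hard to separate. MITF is a fairly short-lived transcription factor, with turnover on the scale of a few hours, so your window should work. It is also short enough that actin should hold steady and cycloheximide toxicity should be modest.

You should see sl fall faster than sp, with about twice the slope on a semilog plot and half the half-life, while sp overlaps wild type. For simple exponential decay, the fraction of sl remaining will be about the square of the sp fraction at each time. As a rough illustration, a three-hour half-life for sp gives 79%, 63% and 50% at one, two and three hours, against 63%, 40% and 25% for sl. Go ahead as planned, quantify all the phosphorylated MITF bands together, and compare the fitted rate constants, using sp as the direct reference for the truncation.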